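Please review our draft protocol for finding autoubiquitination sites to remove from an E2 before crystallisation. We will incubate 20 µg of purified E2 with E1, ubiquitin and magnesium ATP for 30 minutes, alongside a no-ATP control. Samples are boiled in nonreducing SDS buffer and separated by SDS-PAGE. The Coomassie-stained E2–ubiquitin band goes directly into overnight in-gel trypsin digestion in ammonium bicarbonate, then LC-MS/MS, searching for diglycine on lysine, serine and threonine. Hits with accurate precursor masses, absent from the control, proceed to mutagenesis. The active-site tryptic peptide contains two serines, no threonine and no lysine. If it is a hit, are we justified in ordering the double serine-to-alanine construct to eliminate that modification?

A hit would tell me that the active-site peptide carries an extra 114.043 Da, so I need to work out what could put it there. Iodoacetamide can mimic diglycine through double alkylation, but none is used. Free acrylamide can modify cysteine, but adds 71 Da. Absence from the no-ATP control would also argue against ordinary handling artefacts, so the remnant would probably come from ubiquitin.

Which residue carries it is another matter. This peptide necessarily contains the catalytic cysteine, and E1 with ATP loads ubiquitin onto that cysteine as a thioester. Nonreducing buffer preserves this linkage, so the excised band may be largely normal charged E2. The band then goes into trypsin with no reduction step. Boiling and overnight incubation in mildly alkaline bicarbonate will hydrolyse some thioester, but I cannot assume they remove it all. Whatever survives leaves diglycine on cysteine.

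That peptide has exactly the same precursor mass as one with diglycine on serine, and it is equally dependent on ATP. Because the search excludes cysteine and the peptide has no lysine or threonine, the software would be forced to assign the modification to a serine. Serine oxyesters are chemically possible, but neither acceptance criterion distinguishes one from the expected catalytic intermediate. Replacing both serines could then disturb the active site I want to crystallise while leaving the attachment site intact.

The risk of misassigning the thioester is too high to justify ordering the double mutant on this hit. I would first treat a parallel sample with DTT before electrophoresis, which cleaves thioesters while sparing oxyesters and isopeptides, and search both datasets with diglycine allowed on cysteine. I would order a serine mutant only if the modification survives reduction and the fragment ions place it on serine.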